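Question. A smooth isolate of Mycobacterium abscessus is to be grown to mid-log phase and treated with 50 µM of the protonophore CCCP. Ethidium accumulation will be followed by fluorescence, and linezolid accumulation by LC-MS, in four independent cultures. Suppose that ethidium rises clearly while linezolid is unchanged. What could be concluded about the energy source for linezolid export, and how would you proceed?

Model answer. The positive control and the test use different substrates. A negative result excludes a mechanism only if the test would have revealed it, and success with a different substrate doesn't establish that.

Here ethidium invites the argument that proton-driven pumps were disabled, so any linezolid exporter must use ATP. That could discard the right family. In this species the same pattern occurs, for unknown reasons, despite genetic evidence implicating a transporter of the proton-driven MmpL family.

The only conclusion is that CCCP had no detectable effect on linezolid. Both energy sources remain possible.

To proceed, knock down candidates across families and measure linezolid in live cells and in cells fixed after depletion (4% paraformaldehyde, one hour). Fixation stops transport but preserves gross envelope defects, so an increase confined to live cells suggests efflux. Each state needs its own undepleted comparator, because fixation shifts the baseline. Finally, complement with guide-resistant active and inactive versions at similar expression. Reversal by the active protein alone would support efflux, without proving direct transport.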